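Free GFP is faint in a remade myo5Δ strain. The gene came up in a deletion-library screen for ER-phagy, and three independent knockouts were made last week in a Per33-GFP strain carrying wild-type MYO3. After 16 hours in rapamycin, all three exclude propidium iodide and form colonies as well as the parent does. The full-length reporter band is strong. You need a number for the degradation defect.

Keep the 16-hour endpoint. Overnight treatment becomes misleading when a severe actin-patch mutant, apparently healthy as a suppressed library stock, is remade and dies in the drug. That calls for acute depletion and an early readout. Your knockouts are already fresh and survive the whole treatment, so death does not explain the faint band. For each lane, divide free GFP by the sum of free and fused GFP, then normalize to wild type. Confirm that Pho8Δ60 activity is induced normally before describing the defect as selective.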